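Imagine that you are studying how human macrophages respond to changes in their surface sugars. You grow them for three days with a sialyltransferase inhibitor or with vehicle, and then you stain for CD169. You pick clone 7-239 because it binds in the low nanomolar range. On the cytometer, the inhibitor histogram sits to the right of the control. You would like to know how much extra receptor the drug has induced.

Possibly none. Sialic acids tethered beside CD169 can keep even that tight-binding antibody off, and your drug depletes them. So set up separate tubes with 7D2. Both clones block ligand binding, yet 7D2 hardly notices masking, which makes it your better gauge of amount. Subtract background, then take drug over vehicle for each clone. If only 7-239 climbs appreciably, you have uncovered receptor that was already there. If both climb, biotinylate the surface and blot. We know this behavior from enzyme-treated, engineered cells, so validate it with neuraminidase on your own macrophages.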